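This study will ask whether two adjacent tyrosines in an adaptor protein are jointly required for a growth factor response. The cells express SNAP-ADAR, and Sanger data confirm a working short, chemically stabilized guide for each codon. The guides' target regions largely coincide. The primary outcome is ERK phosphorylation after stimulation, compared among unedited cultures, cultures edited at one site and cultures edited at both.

We will co-transfect both guides in one mix at their validated doses, repeat at 48 hours, and stimulate at about 72 hours, adjusting for protein turnover. These guides appear to leave after editing, so overlap need not cause competition, whereas staggering would give the edits unequal time to reach the protein. Because evidence is limited, we will first compare each site's G/(A+G) with dose-matched controls pairing its guide with a distant, enzyme-recruiting guide. Only a loss specific to the overlapping pair will prompt staggering or a dual-site design.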